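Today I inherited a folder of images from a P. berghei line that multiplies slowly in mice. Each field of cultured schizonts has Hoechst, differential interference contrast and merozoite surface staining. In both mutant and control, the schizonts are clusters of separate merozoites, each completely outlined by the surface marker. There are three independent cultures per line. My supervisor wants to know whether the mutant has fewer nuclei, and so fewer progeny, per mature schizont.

Hoechst spots arise wherever a mass of DNA lies apart from its neighbours. In Plasmodium, chromosome sets separate inside an intact envelope, and the last nuclear division comes with segmentation. A schizont that stalls before then can show more spots than it has nuclei, which would call for a separate Giemsa count.

These parasites have passed that point. Each daughter has its own complete outline in both lines, and spots in different merozoites cannot share a nucleus. I can count one spot as one nucleus in the ordinary way.

I'll hide the sample names and score about 100 schizonts per line from each culture. I'll leave out burst clusters and red cells holding more than one schizont, and use the surface outlines to resolve overlapping daughters. Then I'll plot the distributions and compare the mean counts, treating each culture as one replicate.

A lower count would mean fewer progeny per mature schizont. If the counts are similar, I'll look elsewhere in the cycle for the slow growth. The existing images are enough for this job.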